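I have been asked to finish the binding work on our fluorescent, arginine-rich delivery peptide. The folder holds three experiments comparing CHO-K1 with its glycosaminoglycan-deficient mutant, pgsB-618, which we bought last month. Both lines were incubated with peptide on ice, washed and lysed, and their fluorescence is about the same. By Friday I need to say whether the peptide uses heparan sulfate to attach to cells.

First I need to know whether the mutant still lacks heparan sulfate. Even young stocks can harbour producers that take over within weeks, and lysates would hide them. Since I cannot say how often that happens, I will check ours. Alongside a repeat assay, I will stain both lines with the anti-heparan sulfate antibody 10E4 for flow cytometry, including viability dye and a secondary-only control. If a positive population appears, I will subclone at 0.5–1 cell per well and compare binding between negative and positive siblings. Until then, my answer is "inconclusive".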